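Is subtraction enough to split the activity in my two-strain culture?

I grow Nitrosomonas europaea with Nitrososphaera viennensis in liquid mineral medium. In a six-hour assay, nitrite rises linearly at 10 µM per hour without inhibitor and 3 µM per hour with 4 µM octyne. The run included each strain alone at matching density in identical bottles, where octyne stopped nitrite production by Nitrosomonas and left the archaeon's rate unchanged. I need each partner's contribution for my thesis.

Best answer: Yes, subtract. The archaeon contributes about 3 µM per hour, or 30%, and the bacterium contributes the other 7 µM per hour.

This calculation goes wrong when bacteria continue oxidizing ammonia under octyne, as can happen in sediment even when the dose is renewed. Their leftover activity then gets counted as archaeal. The treated-to-control ratio is R = a + f(1 − a), in which a is the archaeal share and f is the fraction of bacterial activity that survives.

Your single-strain bottles already supply f. At the same dose and density, in the same vessels, the bacterium made no nitrite, so f is effectively zero and a equals R. Those bottles also show that the archaeon tolerated the dose, while the linear time course suggests that growth mattered little during the assay.

Nitrite is the right product to follow, since neither strain oxidizes it to nitrate. Fit a slope for each replicate, carry the uncertainty through the subtraction, and present the single-strain controls beside the result.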